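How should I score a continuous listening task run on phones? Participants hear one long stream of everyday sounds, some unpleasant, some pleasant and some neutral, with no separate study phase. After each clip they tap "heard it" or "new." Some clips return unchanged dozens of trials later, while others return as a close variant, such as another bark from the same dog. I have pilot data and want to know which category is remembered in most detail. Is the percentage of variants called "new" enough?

No, and you will need another button before collecting more. When the second bark arrives, one listener thinks, "That differs from the earlier bark." Another has no recollection of a dog. Both tap "new," and you would mark both correct. Running the clips in a stream does not help, because the original must still be retrieved. Your pilot responses cannot be sorted into those two cases, and a confidence slider or acoustic matching would not sort them either.

Use "identical," "similar to an earlier sound" and "completely new." Give everyone the same explanation and practice, since nobody will be there to correct their reading of "similar." First presentations of unrelated sounds provide your baseline, so spread them through the stream in all three categories.

Then compute these for each listener and category:

- Your primary outcome is P(similar | variant) − P(similar | first presentation). Compare it across categories with a repeated-measures model.
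- Plain recognition is P(identical | repeat) − P(identical | first presentation).
- The traditional index is P(new | variant) − P(new | repeat). Include it for comparison only, and expect it to drop once there are three buttons.

The first and last can put emotional and neutral material in opposite orders, even when recognition hardly differs, so never pool "similar" with "new."

Look at all nine response proportions per category, too. Variants that go to "identical" were probably confused with the original, while those that go to "new" probably failed to evoke it. Many "similar" taps on true repeats suggest hedging.

Unpleasant sounds are often more arousing. Have other listeners rate every clip, baseline clips included, then compare high- and low-arousal halves within each category, keeping pleasantness matched.

The evidence for emotional differences is narrow and concerns pictures shown to young adults. You can check the effect of format in your own task by randomly assigning pilot listeners to two or three buttons.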